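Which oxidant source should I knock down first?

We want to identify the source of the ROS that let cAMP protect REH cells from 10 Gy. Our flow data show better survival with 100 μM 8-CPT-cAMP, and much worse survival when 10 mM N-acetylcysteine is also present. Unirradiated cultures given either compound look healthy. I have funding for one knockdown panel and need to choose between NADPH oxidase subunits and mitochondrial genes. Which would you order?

Choosing either panel now would commit your money to a ROS requirement that you have not established. In B-cell precursor leukemia cells such as REH, N-acetylcysteine (NAC) becomes lethal alongside 8-CPT-cAMP. Expect to lose a third or more of the cells at those concentrations even with no irradiation. Single-compound controls cannot reveal this. The death seems to be separate from ROS removal, since ascorbate scavenges without causing it.

Settle the premise first:

1. Replace NAC with ascorbate. Lower NAC doses are not known to be safe, and background subtraction cannot salvage your existing data.
2. Compare vehicle, agonist, ascorbate and the mixture in unirradiated cells. If the mixture kills clearly more than either ingredient, find another scavenger. This is the most important control.
3. Seed at 4 × 10⁵ cells/mL. Give 100 μM ascorbate for one hour, then 100 μM 8-CPT-cAMP, and deliver 10 Gy after another 45 minutes. Carry all four treatments through with matched unirradiated cultures.
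4. Read CellROX Green two hours after irradiation. Use 25–50 μM hydrogen peroxide for 30 minutes, with and without ascorbate, as an assay control. Verify that ascorbate also suppresses the signal from your actual treatment.
5. Measure propidium iodide uptake at 24 hours. Once the unirradiated mixture proves nontoxic, compute K = 1 − (irradiated viability / matched unirradiated viability).
6. Compare protection without scavenger, K(vehicle) − K(agonist), against protection with it, K(ascorbate) − K(mixture).

If ROS and protection both decline, and a second compatible scavenger agrees, a search for the source is justified. If ROS decline while protection holds, which is quite plausible, these data support neither panel. Death above the radiation-only level should make you suspect another toxic interaction.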